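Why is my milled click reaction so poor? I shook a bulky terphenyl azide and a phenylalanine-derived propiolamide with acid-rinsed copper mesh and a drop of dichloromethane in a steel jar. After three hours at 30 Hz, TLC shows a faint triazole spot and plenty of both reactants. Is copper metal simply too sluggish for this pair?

Add 1.0 equivalent of sodium ascorbate, then mill for 6–8 h. Even metallic copper can benefit from this reductant. With hindered partners, the additive and extra time together can raise the yield severalfold, so your brief run cannot rule mesh out. Few substrates have been examined, so check yours by running jars with and without ascorbate. Measure conversion at 3, 6 and 8 h by NMR with an internal standard, continuing while it climbs. Look for etched copper too, which suggests activation.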